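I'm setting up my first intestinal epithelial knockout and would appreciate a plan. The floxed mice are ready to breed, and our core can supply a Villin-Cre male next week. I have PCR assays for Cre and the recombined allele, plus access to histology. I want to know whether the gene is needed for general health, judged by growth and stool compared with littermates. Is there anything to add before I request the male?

Ask the core for the exact stock number or allele, because Villin-Cre lines are not interchangeable. When JAX 021504 removes Lsd1 throughout the mouse intestinal epithelium, the animals gain weight poorly and most develop diarrhea. The constitutive Robine line can spare patches of epithelium, and those Lsd1 knockouts appear well when unchallenged. Taking whichever male is available therefore risks missing a real requirement.

Deletion efficiency can vary with the floxed allele, so test even JAX 021504 on yours. Have histology stain the first offspring's small intestine and colon for your protein, with Cre-negative littermates alongside. Scan along the sections for crypts that remain positive. PCR detects recombination without telling you whether it is complete, and good health in a mouse with positive patches says only that partial loss is tolerated.

Labs get differing results here, so run a small pilot in your own colony. Raise knockouts from the core's driver and a fully deleting one together, each with littermate controls, and follow weight and stool from weeks 2 to 12. A deficit with just one means the driver matters. Then expand the cross that leaves no positive patches.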